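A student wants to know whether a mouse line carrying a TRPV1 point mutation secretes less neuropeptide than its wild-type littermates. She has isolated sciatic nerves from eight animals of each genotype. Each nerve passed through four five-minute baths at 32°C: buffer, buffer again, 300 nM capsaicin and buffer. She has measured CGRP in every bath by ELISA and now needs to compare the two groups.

A release assay can hide a channel defect when the stimulus also works by another route. Lidocaine does this at 30 mM, where channel-independent release, partly from internal calcium stores, makes knockouts resemble wild types. It is therefore used at 10 mM.

Here the stimulus is submicromolar capsaicin, which releases CGRP through TRPV1, so the ordinary analysis applies. For each nerve, subtract the second bath from the third, then compare genotypes with a Mann–Whitney test. A smaller increase in the mutants indicates weaker TRPV1-mediated secretion.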